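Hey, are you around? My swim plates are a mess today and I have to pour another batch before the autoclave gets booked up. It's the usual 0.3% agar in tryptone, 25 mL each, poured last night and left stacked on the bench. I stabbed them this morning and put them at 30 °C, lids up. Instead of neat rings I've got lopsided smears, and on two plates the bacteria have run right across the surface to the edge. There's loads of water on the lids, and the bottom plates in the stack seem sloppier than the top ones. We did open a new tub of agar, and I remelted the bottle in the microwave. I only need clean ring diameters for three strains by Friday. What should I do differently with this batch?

Excess water is the likeliest culprit, since a surface film lets cells spread across the top. The sloppy bottom plates may have cooled slowly or received poorly mixed agar.

Make fresh 0.3% medium rather than remelting, using the old tub if any remains. Swirl well after autoclaving, cool to about 50 °C, and pour 25 mL in a single, level layer. Leave for a few hours, then dry with lids off for 10 to 15 minutes in a hood. If they're still sloppy, suspect the new agar, so pour a few at 0.35% now as insurance.

Stab halfway down with a toothpick, with all three strains on each plate, in triplicate. Incubate unstacked at 30 °C, lids up, and measure from about six hours, before the rings meet.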